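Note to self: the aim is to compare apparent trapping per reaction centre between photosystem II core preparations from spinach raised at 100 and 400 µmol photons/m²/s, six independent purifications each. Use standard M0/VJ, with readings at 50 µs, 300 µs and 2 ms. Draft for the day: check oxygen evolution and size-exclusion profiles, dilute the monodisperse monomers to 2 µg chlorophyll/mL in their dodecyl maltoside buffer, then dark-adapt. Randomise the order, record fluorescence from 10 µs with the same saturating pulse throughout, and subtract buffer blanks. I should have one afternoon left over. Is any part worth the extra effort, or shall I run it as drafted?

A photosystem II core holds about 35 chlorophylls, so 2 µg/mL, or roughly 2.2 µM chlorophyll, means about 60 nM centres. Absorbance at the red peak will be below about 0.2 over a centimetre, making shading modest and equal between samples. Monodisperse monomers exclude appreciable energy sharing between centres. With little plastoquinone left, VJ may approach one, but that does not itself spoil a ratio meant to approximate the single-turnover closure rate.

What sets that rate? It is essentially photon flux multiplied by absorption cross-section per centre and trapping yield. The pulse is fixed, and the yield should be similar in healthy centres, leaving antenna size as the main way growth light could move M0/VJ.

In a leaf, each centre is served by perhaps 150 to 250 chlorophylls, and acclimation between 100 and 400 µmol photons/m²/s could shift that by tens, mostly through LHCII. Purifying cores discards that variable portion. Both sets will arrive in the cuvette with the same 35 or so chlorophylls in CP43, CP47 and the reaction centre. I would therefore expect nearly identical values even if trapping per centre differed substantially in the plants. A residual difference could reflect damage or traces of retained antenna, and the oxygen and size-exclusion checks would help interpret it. Would nearly identical values be a failure? Only if I meant to infer antenna size in the plants. My aim is to compare the core preparations themselves, and finding that they behave alike would answer that question.

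What matters, then, is whether M0/VJ means the same thing in both sets. The calculation treats each centre as an independent unit. In a membrane that would be doubtful, because a closed centre can pass excitation to an open neighbour. At 60 nM, however, my monomers are roughly 300 nm apart, while excitation transfer reaches only about ten. Size exclusion confirms their state on the day, and dilution into the same detergent buffer should preserve it. The assumption holds equally well whichever light the spinach grew in.

Matched chlorophyll, a fixed pulse, blanks and random order cover the ordinary optical differences and drift, and the six purifications provide real replication. Nothing here needs the spare afternoon. I will run the experiment as drafted and report standard M0/VJ as apparent trapping per reaction centre in isolated cores.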